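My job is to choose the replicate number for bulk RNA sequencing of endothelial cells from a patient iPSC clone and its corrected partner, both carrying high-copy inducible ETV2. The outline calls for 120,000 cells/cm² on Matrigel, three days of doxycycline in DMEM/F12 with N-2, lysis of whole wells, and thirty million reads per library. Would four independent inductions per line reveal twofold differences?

Any power calculation I do will assume that each well holds the intended cell type. That rests on a forced factor working regardless of the medium around it. When the medium limits conversion, a bulk measurement averages several populations, and replication just estimates that mixture more precisely.

In this outline, N-2 brings insulin into the induction. Unconverted cells could dilute the endothelial transcripts, and if the two clones were affected unequally, I'd report a difference in composition as gene regulation by the variant.

ETV2 purity can depend heavily on the medium, running above 90% in bare DMEM/F12 and near 30% in LaSR, and insulin alone can depress it. There is no established mechanism, and other labs' experience is uneven, so N-2 is a suspect that I need to test.

I'll induce nearly confluent wells of both clones with 1 µg/mL doxycycline, with and without N-2, and count CD31+CD144+ cells on day 3. If plain medium is purer, I'll adopt it despite the cell loss. Should RNA be scarce, I'll give both lines two days on collagen IV in endothelial expansion medium. Four replicates stays provisional until both clones reach about 95% purity.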